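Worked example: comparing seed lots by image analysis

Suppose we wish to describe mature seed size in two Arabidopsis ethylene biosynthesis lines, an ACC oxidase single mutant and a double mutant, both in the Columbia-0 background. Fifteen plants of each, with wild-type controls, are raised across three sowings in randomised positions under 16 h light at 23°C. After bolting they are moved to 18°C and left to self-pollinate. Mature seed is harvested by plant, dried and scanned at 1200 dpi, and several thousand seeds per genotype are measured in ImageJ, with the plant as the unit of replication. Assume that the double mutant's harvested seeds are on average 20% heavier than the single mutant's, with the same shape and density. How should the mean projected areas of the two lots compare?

The double mutant's mean projected area should be about 13% larger than the single mutant's.

At equal density, 20% more mass means 20% more volume. For objects of the same shape, volume scales with the cube of length and projected area with its square. Each linear dimension therefore increases by the cube root of 1.20, a factor of about 1.063, and area increases by the square of that, about 1.13. If the single mutant's seeds averaged 0.110 mm², for example, the double mutant's would average about 0.124 mm².

The scanner can resolve this difference. At 1200 dpi, each pixel is about 21 µm across, so those seeds would cover roughly 245 and 277 pixels. Pixel rounding at the edges averages out over thousands of seeds, and with the same threshold for both lots, any small outline bias barely alters the ratio. Variation among the fifteen plants per genotype will set the confidence interval around an expected area ratio of about 1.13.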